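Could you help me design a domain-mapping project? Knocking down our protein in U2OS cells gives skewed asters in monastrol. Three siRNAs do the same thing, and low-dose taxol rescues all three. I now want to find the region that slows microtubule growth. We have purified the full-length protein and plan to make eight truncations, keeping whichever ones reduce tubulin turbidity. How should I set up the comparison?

Find out what the full-length protein does before cloning, because you may be selecting for an activity it lacks. Depleting an assembly promoter can also give your phenotype, rescue included. Your three siRNAs support specificity but leave direction open. Labs have had differing results here, so test your own case.

First, ice control and knockdown cells for an hour, rewarm, and measure prometaphase spindle volume from time zero onwards. Delayed recovery points to a promoter.

Next, follow absorbance at 340 nm with 1 µM protein and 1 mM GTP at 37 °C. Use one tubulin concentration, around 2.5–5 µM, at which buffer and BSA controls stay flat, and a higher one at which they assemble. These reveal promotion and inhibition respectively. Inspect the products for filaments.

If both experiments indicate promotion, screen your truncations for induced assembly at low tubulin. If both indicate inhibition, keep your design and use high tubulin. Resolve any disagreement before mapping, and track mitotic EB3 comets before saying that any region slows plus ends.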